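A hasty reader of a peptide search might take a missing identification to mean an absent peptide. But when the database includes shaky predictions, a wrong sequence of equal mass can win the true peptide's spectrum. Deleting the impostor afterwards doesn't bring the right answer back.

A slow signal from Cas12a, an enzyme used to detect DNA, can mislead too. The target may be plentiful while unrelated DNA delays the enzyme, probably by holding it at near matches. In each case, something useless seems to tie up what the intended user needs.

**Exercise**

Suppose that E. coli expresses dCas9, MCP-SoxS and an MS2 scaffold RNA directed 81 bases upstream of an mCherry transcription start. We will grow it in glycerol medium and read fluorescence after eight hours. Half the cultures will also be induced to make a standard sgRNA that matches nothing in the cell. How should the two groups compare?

**Solution**

The groups differ in how many kinds of molecule call on one fixed stock. Even an idle occupant reduces what remains for productive work. The sgRNA corresponds to the impostor or decoy, and dCas9 to the spectrum or enzyme. Expect that induced cultures may be much dimmer, which could be mistaken for off-target repression.

Plain sgRNA can largely suppress activation without any target, probably because it captures dCas9 better than the scaffold RNA does. Findings differ among labs, so measure the drop in your strain. A working circuit needs its second guide, which cannot be filtered out like a bad prediction. Instead, build both on the b2 scaffold with one 3′ MS2 hairpin, which still represses downstream of a promoter despite recruiting SoxS. Keep expression moderate and repeat the comparison, looking for equal brightness.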